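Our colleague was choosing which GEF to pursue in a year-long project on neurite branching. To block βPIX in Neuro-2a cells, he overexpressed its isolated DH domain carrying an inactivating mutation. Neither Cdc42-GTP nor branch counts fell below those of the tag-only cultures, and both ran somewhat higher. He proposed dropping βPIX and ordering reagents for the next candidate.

Keep βPIX on the shortlist until it has been depleted directly, because this construct may never have blocked it. Myosin II restrains Dbl-family GEFs by binding their DH domains, and an inactive fragment can compete for that grip, apparently releasing endogenous GEFs and raising Cdc42-GTP. Reports are mixed, so he should check locally. He can precipitate native βPIX using an antibody against another region and compare myosin IIB per recovered βPIX with the tag-only value. A drop supports release. The project decision should rest on knockdown and rescue, allowing for overlap among GEFs.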